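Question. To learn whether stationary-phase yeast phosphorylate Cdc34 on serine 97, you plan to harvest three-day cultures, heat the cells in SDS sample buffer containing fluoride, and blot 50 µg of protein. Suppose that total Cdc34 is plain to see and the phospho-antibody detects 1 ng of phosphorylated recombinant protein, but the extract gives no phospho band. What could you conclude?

Model answer. The comparison involves a sample and a standard with different histories. A detection limit carries over from one to the other only if the signal survives the steps they don't share. Since the recombinant protein was never extracted, claiming "less than 1 ng" for the cells could badly understate their phosphorylation. Neither absence nor an upper limit follows.

Indeed, hot SDS extraction can, by an unknown mechanism, wipe out this site's signal even with fluoride present, while total Cdc34 remains detectable.

Before interpreting the blank, divide one culture between hot SDS and unheated glass-bead lysis in cold Triton buffer with inhibitors. Probe 50 µg of each on one blot with both antibodies. A specific band after bead lysis alone would show that the negative depended on preparation. If both are blank, add phosphorylated standard before lysis to check recovery.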